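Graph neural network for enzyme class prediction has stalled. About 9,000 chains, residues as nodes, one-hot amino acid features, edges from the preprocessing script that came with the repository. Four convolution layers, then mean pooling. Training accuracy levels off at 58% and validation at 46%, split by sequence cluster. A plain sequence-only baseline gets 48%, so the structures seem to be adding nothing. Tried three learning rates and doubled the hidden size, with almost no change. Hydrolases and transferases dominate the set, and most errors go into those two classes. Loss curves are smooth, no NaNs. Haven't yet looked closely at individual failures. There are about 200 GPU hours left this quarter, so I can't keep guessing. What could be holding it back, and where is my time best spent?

My best bet is that the graphs carry little useful structure, so check that inherited edge script before spending more GPU time. Low training accuracy that ignores width and learning rate points to the inputs or the readout.

Plot adjacency matrices for ten chains, including some confident errors, beside contact maps calculated independently. With an 8 Å C-alpha cutoff, expect roughly 8 to 12 neighbours per residue and clear patches away from the diagonal. The likely causes, in order, are:

- The edges are wrong or uninformative. A bare diagonal band suggests sequence neighbours only, while scattered contacts suggest an indexing error. Check units and batch offsets too, then rebuild with a 10 Å cutoff or the 16 to 30 nearest neighbours.
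- The features are too thin. One-hot residues with unlabelled edges say little about geometry, so add distances, sequence separation and backbone dihedrals. Frozen ESM-2 embeddings will probably give the largest gain, and only need computing once.
- The readout dilutes the signal. A few catalytic residues disappear in a mean over hundreds, so try attention or combined mean and max pooling, with residual connections.
- Imbalance pulls predictions towards the big classes. This is probably partly a symptom, but try class weighting and track macro-F1 against a majority-class baseline.

The quickest training test is to run the same model with the current edges, chain neighbours only and rebuilt edges. If the first two tie, your current contacts add nothing. If rebuilding helps, the script was the problem, and if all three tie, move on to features and pooling. Use three seeds, since a two-point gap could be noise.

I'd allow about 20 GPU hours for that, 80 for features and pooling, and reserve the rest. Include a linear classifier on mean ESM-2 embeddings as your new baseline. If the network still can't beat it, try an established geometric model such as GVP or GearNet, or transfer labels from Foldseek hits in the training set.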